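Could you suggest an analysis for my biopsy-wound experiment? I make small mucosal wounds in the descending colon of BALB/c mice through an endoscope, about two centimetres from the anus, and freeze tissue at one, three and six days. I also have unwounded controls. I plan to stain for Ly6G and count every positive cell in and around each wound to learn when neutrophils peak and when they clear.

Change the panel before you cut. At your wound site, the colonocytes themselves express Ly6G RNA and protein, even in untouched mice, although proximal epithelium largely does not. Wounding removes these cells and healing restores epithelium, so repair could look like persistent neutrophils. Subtracting unwounded values cannot correct a contribution that changes over time.

Use neutrophil elastase with EpCAM and DAPI. Assign epithelial cells first, and accept a neutrophil only if it has elastase and lacks EpCAM. Check some for ring-shaped or lobed nuclei, and count by hand where they mingle with epithelium at the wound edge. Do not substitute S100A8 alone, because inflamed epithelium can express that too.

Test the panel first on a fresh wound and on healthy proximal and distal colon, adding Ly6G to learn what your clone detects. Keep the wound position and sampling window constant, and divide each mouse's count by the length of muscularis mucosae examined, following its original line across any gap. Unwounded distal tissue should give nearly zero.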